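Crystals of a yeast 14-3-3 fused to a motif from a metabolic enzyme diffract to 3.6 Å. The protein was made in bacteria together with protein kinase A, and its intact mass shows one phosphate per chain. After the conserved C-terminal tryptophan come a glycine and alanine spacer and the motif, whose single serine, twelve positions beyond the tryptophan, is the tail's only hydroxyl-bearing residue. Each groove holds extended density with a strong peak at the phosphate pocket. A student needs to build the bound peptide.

A hasty model of a kinase-treated fusion can put the phosphate on the wrong residue and run the chain the wrong way. Whether that can happen here follows from how the sample was made.

The kinase acts on accessible serines and threonines, usually with arginines two or three positions earlier. A linker serine just before those arginines has the same spacing when read backwards. Limited evidence suggests that it too can be phosphorylated and bind in reverse. Since a map at this resolution shows little sequence, such a construct requires counting residues from the folded domain and refining both directions.

That argument needs a second phosphate acceptor in the tail, and this tail has none. Glycine and alanine cannot be phosphorylated, and the single added phosphate agrees with the one available site. Twelve residues also provide enough tether, since about ten suffice for normal binding.

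The student should therefore use a known complex as the guide, place the motif's phosphoserine in the pocket in the usual direction, and refine. An ordinary omit map will show how many flanking residues to keep.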